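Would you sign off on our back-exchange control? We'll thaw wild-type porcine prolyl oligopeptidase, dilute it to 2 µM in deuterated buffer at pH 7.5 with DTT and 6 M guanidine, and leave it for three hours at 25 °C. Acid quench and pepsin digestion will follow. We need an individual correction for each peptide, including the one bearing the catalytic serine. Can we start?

Your incubation is meant only to swap isotopes, but it also gives an enzyme time to act. Conditions that look prohibitive may merely slow a reaction, so the sample drifts from what you put in. Muscle researchers meet this when unphosphorylated troponin, soaked into heart tissue overnight with ATP, ends up phosphorylated, probably by kinases working despite the cold.

You are trusting guanidine as they trust refrigeration. Any enzyme that stays active briefly could cut its unfolded neighbours, leaving you without some of your corrections.

Make one change first. Prolyl oligopeptidase can digest itself under these conditions, although it ordinarily accepts only short peptides. Peptides containing proline and alanine drop out, to an extent that isn't established. Split the stock before adding guanidine. Give half a tight-binding active-site inhibitor, trying a 13-fold molar excess for 30 minutes at 25 °C, and check that activity is gone. Give the rest matching solvent, since a covalent inhibitor can mask your catalytic peptide. Deuterate both, compare their intensities with the undeuterated reference, and use the inhibited control wherever it rescues a peptide.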